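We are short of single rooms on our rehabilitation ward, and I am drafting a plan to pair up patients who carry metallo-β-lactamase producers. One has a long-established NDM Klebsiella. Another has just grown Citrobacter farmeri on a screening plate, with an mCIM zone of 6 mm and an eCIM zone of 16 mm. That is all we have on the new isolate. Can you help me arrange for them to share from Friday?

Keep them apart, both under precautions, because sharing could expose someone without a carbapenemase to NDM. At this test's heavy inoculum, a chromosomal serine enzyme can mimic a metallo-β-lactamase, perhaps because EDTA inhibits the bacteria themselves.

Request carbapenem MICs, carbapenemase PCR and an mCIM comparing imipenem with imipenem-relebactam, including controls of both enzyme classes. Restoration by relebactam suggests a serine enzyme. Consider sharing only if NDM is confirmed. Equally, await inhibitor results or sequencing before ending isolation, as low MICs, negative PCR and even ceftazidime-avibactam susceptibility can accompany a real metallo-β-lactamase.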